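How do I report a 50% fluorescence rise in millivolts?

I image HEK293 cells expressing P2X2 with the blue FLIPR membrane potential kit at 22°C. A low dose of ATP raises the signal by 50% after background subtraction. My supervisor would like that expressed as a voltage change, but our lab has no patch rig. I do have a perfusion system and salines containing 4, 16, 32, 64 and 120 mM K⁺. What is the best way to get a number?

Most people would first put textbook permeabilities into the Goldman-Hodgkin-Katz (GHK) equation and assign a voltage to each saline. If those values overstate your cells' Na⁺ or Cl⁻ permeability, the voltages come out too close together. The dye then looks too sensitive, and your ATP response could shrink to half its true size, despite a tidy curve and a believable resting potential.

Use a Nernst fit instead, and let its slope tell you whether to trust it.

1. Measure the background-subtracted baseline, F0, in 4 mM K⁺.
2. Perfuse each higher concentration, with K⁺ replacing Na⁺ and with dye and quencher unchanged. The dye is slow, so wait about 30 seconds for the plateau, F.
3. Fit ln(F/F0) against ln(K/4), using only concentrations above 10 mM. Leave the intercept free, since cells stray from Nernst behaviour near resting K⁺, and confirm that the plot is straight.
4. Take minus the slope as the dye's apparent charge, z. Repeat this for every preparation.
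5. Compare z with −0.7, as explained below.
6. If it passes, calculate ΔV = (25.4 mV/|z|) × ln(F/F0). Supposing |z| were 0.65, your ratio of 1.5 would mean a change of about 16 mV.

Step 5 deserves the most care. This calibration can land within about 10% of voltage clamp, but only when K⁺ dominates the potential, and some HEK cultures fall far short of that. A magnitude of 0.6–0.7 is reassuring. A magnitude of 1 or more points to a compressed voltage axis and answers that are too small. Anything well below 0.6 may mean your cells depolarised less than Nernst predicts, making your answer too large by twofold or more. In that event, borrow a rig and verify the calibration before quoting it.

Direct validation is sparse, so perforated-patch clamp while imaging is the best check even when the slope looks right.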